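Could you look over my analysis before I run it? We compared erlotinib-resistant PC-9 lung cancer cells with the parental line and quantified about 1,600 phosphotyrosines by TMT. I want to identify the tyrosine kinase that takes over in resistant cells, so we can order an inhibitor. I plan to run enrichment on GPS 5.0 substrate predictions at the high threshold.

Start from the low threshold instead. Tightening GPS tyrosine predictions from a 15% to a 4% false-positive rate increases overlap between kinases, including distant relatives. One group of shared sites could then light up several kinases and send you after the wrong inhibitor.

Export unfiltered scores for one human reference proteome and keep known phosphotyrosines. At 15%, 9% and 4%, divide each pair's shared sites by the sites in either set. This is the Jaccard index. Count the kinases reaching about 0.5 with any other, and draw those links to see whether they follow families. Use the threshold with the lowest count that still covers enough of your 1,600 sites.

The models may all score familiar sites highly, though that cause is not established. To check, bin sites by the number of databases listing them, and compare kinases per site at 4% between neighbouring bins using Kolmogorov-Smirnov tests. An upward trend suggests study bias.

If your leading hit remains strongly linked to others, treat the whole cluster as the candidate and choose inhibitors that can separate its members.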